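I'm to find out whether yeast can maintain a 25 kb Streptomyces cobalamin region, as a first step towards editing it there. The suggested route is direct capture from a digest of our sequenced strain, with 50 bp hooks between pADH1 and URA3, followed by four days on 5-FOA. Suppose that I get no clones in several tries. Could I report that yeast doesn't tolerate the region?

I would be judging survival of a product that may never have formed, using a construct in which selection limits the means of forming it. Where a design makes that trade, a negative result can belong to the tool just as easily as to the material.

My hooks are short because the promoter-gene gap takes only about 130 bp. Hooks like these can fail on Streptomyces DNA that yeast carries perfectly well, probably for want of efficient recombination. So I couldn't claim intolerance, and doing so might end a workable project. Long arms with no counter-selection would leave me sorting through mostly empty vectors.

I can have both, since nothing imposes that limit outside the cassette. I'll amplify 1 kb from each boundary within the restriction fragment, and assemble the arms in genomic orientation, one upstream of pADH1 and one downstream of URA3. I'll linearize between promoter and gene, so that reclosure remains lethal on 5-FOA. Then I'll screen for both ends and the middle, and digest any recovered plasmid to confirm that yeast has carried the region intact.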